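A rule modeled on typical successes tends to throw out the unusual ones.

Ultrasound researchers map blood vessels by detecting injected microbubbles. If their software keeps only a fixed number of the brightest signals per frame, a faint layer of vessels can vanish beside a bright one, probably because noise and clutter crowd out its dim bubbles.

Drug modelers often keep a simulated protein only if it holds a reference molecule as the crystal structure does. That can eliminate the model best at finding other active compounds, possibly because a pocket shaped around an odd pose suits them better.

In both cases the survivors look convincing, and nobody examines the rejects. Now consider a scheduling question from microbiology.

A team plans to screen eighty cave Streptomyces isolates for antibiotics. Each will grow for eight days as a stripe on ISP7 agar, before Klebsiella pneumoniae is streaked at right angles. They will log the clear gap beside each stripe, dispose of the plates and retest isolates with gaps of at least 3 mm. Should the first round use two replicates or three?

The gap, like brightness or a familiar pose, is an entry requirement that a true positive may lack, and replication repeats that omission. On ISP7, Klebsiella sometimes grows beside Streptomyces yet is suppressed farther away. The evidence is limited and the mechanism unknown, but three replicates could give three zeros for an active isolate, leaving it off the retest list.

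Since zero alone cannot show inactivity, the team should spend plates on controls before adding a third replicate. They should swab long, even streaks at a standard turbidity of 0.5 McFarland, on test plates and matching producer-free plates. Before disposal, each streak needs reading from end to end against uniformly grown controls, whose variation determines how much thinning counts. The second round should have room for every isolate that inhibits anywhere along the streak, retested with fresh inoculum.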